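A cell that gains buoyant mass faster on entering mitosis seems, at a glance, to be making more of itself. But it swells at the same time, and incoming solutes probably add to the reading. The raw gain can overstate synthesis.

A heavy calcium precipitate from a mild seaweed extract seems to promise abundant alginate. But calcium brings down other substances, including fucose-rich polysaccharide, and the balance weighs them all. The true yield can be far smaller.

Both instruments report correctly, but on more than the thing being sought.

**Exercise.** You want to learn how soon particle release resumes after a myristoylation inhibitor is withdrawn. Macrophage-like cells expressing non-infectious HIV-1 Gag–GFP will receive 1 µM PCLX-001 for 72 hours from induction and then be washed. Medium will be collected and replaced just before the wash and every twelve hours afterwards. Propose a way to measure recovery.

**Solution.** The obvious choice, p24 ELISA on the medium, is just as inclusive. Particles are the sought component, like new biomass or alginate, and soluble Gag adds to them as solutes or foreign polysaccharide do. Early samples could suggest full recovery before budding had restarted.

In such cells, the drug leaves supernatant p24 about three times higher while pelleted Gag is undetectable, apparently because unassembled Gag is shed. The course after washout isn't established, but total p24 might even fall as particles return.

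Follow the pellets, therefore. Clear each collection at 3,000 g for 10 minutes, and save an aliquot for total p24. Spin the rest through 20% sucrose at about 120,000 g for an hour at 4°C. Blot equal proportions, and plot pelleted Gag against time, divided by vehicle cultures washed and sampled on the same schedule.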